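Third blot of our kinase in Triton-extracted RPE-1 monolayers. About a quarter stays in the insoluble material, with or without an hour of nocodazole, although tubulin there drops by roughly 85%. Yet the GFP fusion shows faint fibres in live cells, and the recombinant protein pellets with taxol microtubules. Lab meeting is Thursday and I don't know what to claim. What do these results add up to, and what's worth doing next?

Your kinase can bind microtubules in vitro, but the size of its Triton-resistant pool doesn't depend on the bulk microtubule network. My best bet is that a small or rapidly exchanging pool binds microtubules in cells and washes off during extraction, while the insoluble quarter sits on something else. That would fit all three results.

On Thursday I'd say: "The kinase co-sediments with microtubules in vitro, and its GFP fusion shows faint fibres. About 25% is detergent-resistant, with no detectable net change after nocodazole. Whether the endogenous protein binds microtubules in cells remains open." Show the three experiments as paired points beside tubulin, whose 85% drop shows that the drug worked.

The quickest useful experiment is to image the same low-expressing GFP cells before and after an hour of your usual nocodazole, with a DMSO control. If the fibres vanish, they are microtubule-dependent, and overlap with SiR-tubulin in a separate dish would strengthen that. If they persist, consider actin, vimentin or stable microtubules. You could have this before the meeting.

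Next, stain extracted coverslips for the kinase, with and without nocodazole, to see whether the retained pool is nuclear, centrosomal or on filaments. Include acetylated tubulin, because a preference for the surviving 15% of polymer is the main alternative, especially in confluent, ciliated RPE-1. If it sits there, adding 30 to 60 minutes on ice to the nocodazole treatment should remove more cytoplasmic survivors, although cilia and centrioles will persist. A less likely possibility is that the kinase leaves microtubules for another retained structure, keeping the band level. Nocodazole can send dynein to the nuclear envelope, for example, so check the same coverslips for a new nuclear rim.

Afterwards, check that the recombinant protein stays soluble when spun without microtubules, if you haven't already, and titrate roughly 0.25 to 10 µM polymer to estimate affinity. Weak binding would fit loss during extraction. To exclude a tag or overexpression effect, stain the endogenous kinase after direct methanol fixation, falling back on a knock-in tag if the antibody won't stain. I'd skip a fourth identical blot.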